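Glance at the RNA from adult mouse midbrain cells sorted with the Pitx3-eGFP reporter, and you might decide that dopamine neurons invest surprisingly little in dopamine. In fact the reporter also lights up neurons with little or no dopamine machinery, and sorting enriches them. Their transcripts get attributed to the cells you wanted.

A label can be present on your target without belonging to it alone. Now let's go to the greenhouse.

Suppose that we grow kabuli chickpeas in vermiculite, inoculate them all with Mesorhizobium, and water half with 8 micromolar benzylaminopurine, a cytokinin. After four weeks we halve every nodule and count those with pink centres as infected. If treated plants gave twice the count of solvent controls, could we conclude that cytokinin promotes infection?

Notice that one sign decides what we count, and that we're using it under a treatment for which it was never established. New conditions can bring in other objects bearing the same sign, and each gets credited to the target.

Pinkness is our reporter, and infected nodules are our dopamine neurons. The extra population consists of pseudonodules, swellings that cytokinin induces without rhizobia. They would enlarge only the treated count, so a doubling could conceal unchanged or even reduced infection.

We couldn't draw that conclusion, then. By three to four weeks, chickpea pseudonodules can have pink centres, and even peripheral vascular bundles, while containing no rhizobia. You have to look at cells. Grow uninoculated, hormone-treated plants as a negative reference, with your inoculated solvent controls as the positive. Cut 100 micrometre sections through the centre of every structure, pink ones included, and stain with 0.05% toluidine blue at pH 4.4. Count a structure as infected only if its centre holds large cells with dark purple contents.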